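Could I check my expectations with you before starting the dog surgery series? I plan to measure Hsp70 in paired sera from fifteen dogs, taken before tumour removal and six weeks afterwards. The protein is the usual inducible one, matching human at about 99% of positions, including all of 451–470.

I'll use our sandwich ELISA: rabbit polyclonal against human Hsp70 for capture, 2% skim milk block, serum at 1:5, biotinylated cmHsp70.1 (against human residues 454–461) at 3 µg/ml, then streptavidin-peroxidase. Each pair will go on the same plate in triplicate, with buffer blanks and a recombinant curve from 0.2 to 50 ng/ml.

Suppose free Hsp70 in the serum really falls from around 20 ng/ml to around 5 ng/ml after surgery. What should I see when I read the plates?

In this sandwich, the polyclonal captures Hsp70 through several epitopes, and the biotinylated monoclonal then reports how much has been caught. A few species differences will hardly affect capture, but detection depends on one short stretch, so that is where I would wonder about using a human reagent on dogs. A substitution there could hide protein that is really present. However, cmHsp70.1 recognises residues 454–461, which lie entirely within the 451–470 region you say is identical. The dog protein offers the same epitope with the same immediate neighbours, in an almost identical protein, so I expect it to be detected much like human Hsp70.

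Next comes the dilution. At 1:5, your preoperative 20 ng/ml becomes 4 ng/ml in the well, and your postoperative 5 ng/ml becomes 1 ng/ml. Both sit comfortably within the 0.2 to 50 ng/ml curve, with the lower one five times above your bottom standard and the higher one well short of the top.

You should therefore see clearly stronger colour in the preoperative wells, with the postoperative wells weaker but still above the blanks. The raw absorbances need not differ exactly fourfold, because they include background and the response is not perfectly linear. Fit the standards with a four-parameter logistic curve, interpolate each sample and multiply by five, and you should recover roughly 20 and 5 ng/ml, a fall of about 75%.

Individual dogs will scatter around those values, but keeping each pair on one plate removes plate-to-plate variation from the comparison. Average the triplicates and analyse the fifteen pairs, using a paired test on log concentrations or a Wilcoxon signed-rank test. If most dogs share a fall of that size, it should be easy to see.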